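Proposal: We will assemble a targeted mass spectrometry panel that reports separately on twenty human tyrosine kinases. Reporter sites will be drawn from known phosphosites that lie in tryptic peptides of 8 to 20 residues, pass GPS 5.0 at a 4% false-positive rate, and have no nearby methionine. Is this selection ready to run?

Review: The plan relies on a severe filter to make many lists distinct. Yet a filter judges each list alone. If several models favour the same items, keeping only their favourites discards the entries that told them apart.

Here the lists are predicted substrates, and the shared favourites may be well-studied sites, though that explanation is unproven. What is known is that GPS 5.0 tyrosine kinase sets overlap more at 4% than at 15%, even between distant relatives. Your panel could credit one kinase with a signal that fits several equally well.

Before ordering peptides, build the sets at 15%, 9% and 4%. At each, count kinases whose Jaccard index (intersection over union) with any other reaches about 0.5. Check for study bias by asking whether sites listed in more databases attract more kinases at 4%. Start from 15%, and adopt the cutoff with the least overlap and adequate coverage.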